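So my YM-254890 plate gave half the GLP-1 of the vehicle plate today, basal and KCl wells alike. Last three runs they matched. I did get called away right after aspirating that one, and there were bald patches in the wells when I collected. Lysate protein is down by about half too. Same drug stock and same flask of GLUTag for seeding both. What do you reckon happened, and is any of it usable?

The plate most likely dried while you were away, and the damaged cells came off when you added liquid. Bald patches, half the protein and half the GLP-1 in both conditions all fit having half as many cells. A drug effect is unlikely, since the same stock behaved three times before, and sharing a flask makes a seeding difference less likely too.

To see what you can salvage:

1. Divide each well's GLP-1 by its own lysate protein. If the plates then agree, cell loss accounts for the difference.
2. Compare the KCl response as fold over basal. Since both halved, it should be about the same, suggesting the surviving cells still responded.
3. If you have lysate and ELISA wells to spare, measure GLP-1 content and express secretion as a percentage of medium plus lysate. A raised basal percentage would suggest leakage from injured cells.

Even if it all normalises, I would leave this run out of the YM comparison, because only the drug plate dried and you cannot separate injury from treatment. Record the interruption as the reason and keep it as a supporting observation. The vehicle plate is still good for basal versus KCl, and your three earlier runs stand.

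Repeat with the same stock, putting vehicle and YM wells on the same plate so that any mishap affects both. Have warm replacement buffer ready, aspirate only a few wells at a time and refill down the wall. If someone calls you away, get buffer on first.

A quick look under the microscope before and after washing will catch any recurrence. Patches where the tip or stream lands point to rough pipetting, while sheets lifting suggest poor coating or overconfluence, so use fresh Matrigel and assay at about 70 to 80% confluence.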